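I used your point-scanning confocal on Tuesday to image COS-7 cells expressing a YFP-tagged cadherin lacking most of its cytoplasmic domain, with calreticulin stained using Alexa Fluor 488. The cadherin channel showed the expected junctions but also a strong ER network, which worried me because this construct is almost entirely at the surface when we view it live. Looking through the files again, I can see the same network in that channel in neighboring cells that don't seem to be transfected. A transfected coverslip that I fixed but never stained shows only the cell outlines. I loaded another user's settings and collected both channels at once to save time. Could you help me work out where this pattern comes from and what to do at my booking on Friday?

The network is almost certainly Alexa Fluor 488 bleeding into your YFP channel. It appears in untransfected cells and disappears without staining, so your cadherin is probably at the surface, just as it looks live. Both dyes are excited at 488 nm and their emissions overlap heavily, so sequential scanning alone won't separate them.

For Friday, I'd do the following:

1. Stain a fresh coverslip for calreticulin using an Alexa Fluor 647 secondary. Your unstained coverslip will do if it hasn't been permanently mounted.
2. Build new settings with sequential acquisition. Excite YFP at 514 nm and collect about 525 to 570 nm, then excite Alexa 647 at 633 or 640 nm and collect about 655 to 720 nm.
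3. Bring a YFP-only coverslip, a stained untransfected one and an unstained untransfected one. Image them at the same settings as your sample, avoiding saturation. Each single label should appear only in its own channel.
4. Image untransfected cells on Tuesday's slide and the new one with identical YFP settings. The network should appear in that channel only on the old slide.

If you can't restain, spectral imaging with linear unmixing can work, provided you have a spectral detector and single-label references for both dyes. Don't use Tuesday's images to assess colocalization or ER retention.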